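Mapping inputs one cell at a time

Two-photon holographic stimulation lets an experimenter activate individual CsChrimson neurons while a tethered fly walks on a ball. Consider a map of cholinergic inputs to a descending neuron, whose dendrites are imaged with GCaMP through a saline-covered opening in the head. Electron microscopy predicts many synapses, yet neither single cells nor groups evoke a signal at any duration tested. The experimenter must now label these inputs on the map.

Every trial was run with the brain's inhibition intact, which can conceal a working input however precisely the light is aimed. Before labeling anything nonfunctional, superfuse 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes and repeat the dendritic recordings in the drugs. Try 300 µM picrotoxin too, as these doses derive from one connection. Spontaneous activity will increase, so require stimulus-locked signals absent from identically treated flies lacking retinal. Such signals support a suppressed, possibly indirect pathway. Present both conditions, and leave persistently silent inputs unresolved.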